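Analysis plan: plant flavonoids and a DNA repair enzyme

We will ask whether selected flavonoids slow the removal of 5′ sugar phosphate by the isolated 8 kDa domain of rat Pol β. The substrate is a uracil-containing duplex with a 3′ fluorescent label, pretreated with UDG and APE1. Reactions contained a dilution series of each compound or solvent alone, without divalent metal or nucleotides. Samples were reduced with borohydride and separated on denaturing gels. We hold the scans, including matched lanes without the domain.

DNA incised by UDG and APE1 carries its deoxyribose phosphate (dRP) next to a one-nucleotide gap, which persists when synthesis is impossible. This suppresses release by an enzyme that depends on prior filling, as Bacillus subtilis LigD seems to. Our protein is the Pol β lyase domain, which acts without filling, so the existing scans are suitable for a conventional inhibition analysis.

For every lane, we will subtract local background and compute f as the 5′-phosphate signal divided by the combined 5′-phosphate and dRP signals. Full-length, uncut DNA will be excluded. Enzymatic release will be r = (f − b)/(1 − b), where b is the fraction in the matching protein-free lane.

Residual activity will be r with compound divided by r with solvent. We will plot this against log concentration and estimate an IC₅₀ wherever the data span half inhibition. Series whose solvent controls have nearly exhausted the substrate will be repeated with shorter incubations. No additional series with manganese, nucleotide or filled DNA is required.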